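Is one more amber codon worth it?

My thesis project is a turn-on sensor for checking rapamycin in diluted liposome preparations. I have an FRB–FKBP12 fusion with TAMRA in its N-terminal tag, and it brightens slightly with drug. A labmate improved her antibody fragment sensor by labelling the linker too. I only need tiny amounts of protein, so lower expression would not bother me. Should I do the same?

Best answer: Stay with one dye, even though you can spare the yield. In this fusion, a mid-linker dye tends to lower the response, possibly because the dyes keep quenching each other after rapamycin binds. Darkening the sensor pays off only when binding undoes it. Keep FRB first, too, since that places its four tryptophans near the dye, whereas FKBP12 offers just one. Your better next move is swapping TAMRA for ATTO520. Support for this is limited to buffer, so compare each version's fold brightening in your own diluted samples.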